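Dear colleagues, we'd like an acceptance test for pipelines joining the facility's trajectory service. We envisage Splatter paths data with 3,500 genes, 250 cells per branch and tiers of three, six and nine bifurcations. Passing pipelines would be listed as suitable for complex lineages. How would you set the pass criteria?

Before setting marks, we'd ask whether the reference material matches its description. Randomly assembled test objects can acquire unintended connections as they grow, so the hardest tier may also be the least trustworthy.

Your top tier could show unrelated lineages touching. Pipelines that join them would fail, and we might exclude software that works well on distinct branches.

This happens in Splatter's paths mode, where non-adjacent segments crowd together with added bifurcations and some methods suffer disproportionately. We'd first measure how often nearest-neighbour edges connect branches sharing no branchpoint, in normalized expression and each embedding. As that check is unvalidated, we'd inspect branch-coloured plots too. Only tiers with few such edges should count towards a pass. We'd then add screened trees from a different simulator, including large ones, and list a pipeline for complex lineages only if it passes on both sets.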